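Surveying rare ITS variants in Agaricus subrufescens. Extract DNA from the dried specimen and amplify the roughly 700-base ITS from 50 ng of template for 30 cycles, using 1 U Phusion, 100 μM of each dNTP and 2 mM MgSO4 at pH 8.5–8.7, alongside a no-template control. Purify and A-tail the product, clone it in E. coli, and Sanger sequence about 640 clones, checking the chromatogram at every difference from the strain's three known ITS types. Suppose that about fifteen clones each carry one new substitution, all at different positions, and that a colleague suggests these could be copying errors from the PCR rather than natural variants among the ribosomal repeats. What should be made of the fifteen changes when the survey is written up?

Report the fifteen as unconfirmed single-clone changes that may well be artefacts, and leave them out of the count of natural variants.

Phusion is accurate, but the survey reads about 450,000 bases. At roughly 0.5 to 1 error per million bases per doubling, and perhaps 15 to 20 effective doublings, about three to nine polymerase errors are expected. Fifteen is somewhat higher, but the error rate is uncertain by severalfold, and DNA damage from drying or thermal cycling can add substitutions. The excess is too small to establish a natural origin.

The pattern also favours the colleague's explanation. If the strain carries roughly 100 to 200 ribosomal repeats, a variant in just one repeat should appear in about three to six of 640 clones. Fifteen such variants would almost certainly include several seen more than once, whereas copying errors should mostly appear once each at scattered positions. Real mutations confined to a small fraction of nuclei remain possible, but these data cannot distinguish them from errors.

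The existing checks do not help here. A PCR error, once cloned, gives a perfectly clean chromatogram, and the no-template control detects only contamination.

To claim any individual variant, recover the same substitution from an independent amplification, preferably of a fresh extract, using molecular barcodes or a validated allele-specific assay. Taking a single sequenced ITS clone through the same procedure at matched copy number would estimate the PCR background.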